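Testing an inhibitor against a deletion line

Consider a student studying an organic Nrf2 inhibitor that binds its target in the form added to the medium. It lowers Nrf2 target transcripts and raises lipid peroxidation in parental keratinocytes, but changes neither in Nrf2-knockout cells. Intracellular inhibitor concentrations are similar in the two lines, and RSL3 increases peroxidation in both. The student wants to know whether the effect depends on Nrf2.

A missing response is ambiguous when a deletion might also prevent drug activation, as with Pt(IV) prodrugs that require reduction. Evidence for that complication is mixed, so check release when using such compounds.

This inhibitor is already active and reaches both lines equally, and the assay has headroom. The ordinary interpretation therefore holds. Divide each treated value by its own line's vehicle value, compare these fold changes across independent experiments, and show the baselines. A reproducible loss of response in the knockout supports an Nrf2-dependent effect.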